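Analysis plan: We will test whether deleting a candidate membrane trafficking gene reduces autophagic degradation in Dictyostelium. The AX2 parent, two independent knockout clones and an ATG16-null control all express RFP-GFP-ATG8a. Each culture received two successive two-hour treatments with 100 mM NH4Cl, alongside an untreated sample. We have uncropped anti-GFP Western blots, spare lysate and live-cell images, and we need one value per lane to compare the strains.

A tandem reporter can lose ATG8a while its fluorophores stay joined, so the autophagy-dependent product may be RFP-GFP at about 54 kDa, with no detectable free GFP. Scoring 27 kDa GFP would then give nearly zero for every strain and conceal any defect.

We will calculate fragment sizes from our construct, including linkers, and examine 20–100 kDa. Spare lysate will be used to confirm that the 54 kDa band reacts with antibodies to GFP and RFP but not ATG8a. From background-subtracted anti-GFP signals, we will calculate:

Fraction cleaved = RFP-GFP / (RFP-GFP + full-length reporter near 70 kDa).

This index compares identically treated strains and is not an absolute degradation rate. Because the expected pattern rests on one construct under one treatment, we will require the fraction to fall in the ATG16-null control, although a residual band is acceptable. Free GFP will enter both numerator and denominator only if it appears and depends on autophagy.

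Finally, red-only puncta as a fraction of red-only plus yellow puncta should change in the same direction.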